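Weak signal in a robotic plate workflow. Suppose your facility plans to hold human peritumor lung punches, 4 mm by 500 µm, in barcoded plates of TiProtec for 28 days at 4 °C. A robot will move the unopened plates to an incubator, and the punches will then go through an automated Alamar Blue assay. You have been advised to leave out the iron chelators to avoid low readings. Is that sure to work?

For the reading just after rewarming, yes, you can rely on an improvement. The chelators lower Alamar Blue activity in these punches after three to four weeks of cold storage and rewarming in the same solution, however the plates are moved. Omission gives roughly five times the signal, although that is still only about half the fresh value.

Whether the tissue is also healthier is unsettled. If chelators drain iron needed for respiration, omitting them spares the cells a real loss. If they only suppress dye reduction reversibly, the gain might be confined to the reading.

Do not substitute automated live/dead imaging for the assay, because it can score wells alike despite severalfold differences in metabolism.

Record baselines after an overnight rest in culture medium. Set the dispenser to deliver 500 µL per well of TiProtec with 1% penicillin/streptomycin and neither deferoxamine nor LK 614. Program no liquid changes during storage, 3 h at 37 °C on day 28, and a report of blank-corrected fluorescence relative to baseline.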